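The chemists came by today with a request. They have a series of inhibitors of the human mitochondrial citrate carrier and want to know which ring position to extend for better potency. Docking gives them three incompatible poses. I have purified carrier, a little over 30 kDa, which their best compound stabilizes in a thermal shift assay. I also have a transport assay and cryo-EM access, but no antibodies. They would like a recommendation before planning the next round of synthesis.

Choosing a ring position means knowing the pose, and that needs a map with clear side chains around the pocket. This carrier is buried in its micelle, so everything depends on the alignment marker. BRIL with its Fab would supply mass, but its junctions can flex despite good predictions. A blurred pocket would fit all three poses.

A grafted epitope looks like the better first bet. My plan is as follows.

1. I will use uncoupling protein 1 as the donor, because it has the same fold and a published nanobody against the short loop between helices 4 and 5.

2. I will check that our matching loop has a similar length, is poorly conserved and tolerates mutation. If transport or inhibitor binding depends on it, BRIL becomes the fallback.

3. After superposing the donor complex on our model, I will exchange the full epitope segment of about 20 residues. I will join where the backbones coincide, in helical register and without linkers.

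4. I will recreate the donor's surroundings by mutating nearby residues that brace the loop or meet the nanobody, looking especially just beyond the joins.

5. I will transfer TC-Nb4's Fab-contacting framework residues to the nanobody, retaining its antigen contacts, so that the universal Fab NabFab can bind.

6. I will purify in undecyl maltoside with inhibitor present, add the adapted nanobody, NabFab and the elbow-stiffening anti-Fab nanobody, and freeze only if all four proteins coelute.

The chimera has to match wild type reasonably in expression, transport and inhibitor response, or its pocket tells the chemists little. Support for the method comes from just one target, so I will look for detail in the carrier's helices in pilot data. A beautiful Fab proves nothing. Any map with another fiducial can serve as a check on conformation.

I will recommend a position only once the density distinguishes the poses, and I won't treat contacts with the borrowed loop as native.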